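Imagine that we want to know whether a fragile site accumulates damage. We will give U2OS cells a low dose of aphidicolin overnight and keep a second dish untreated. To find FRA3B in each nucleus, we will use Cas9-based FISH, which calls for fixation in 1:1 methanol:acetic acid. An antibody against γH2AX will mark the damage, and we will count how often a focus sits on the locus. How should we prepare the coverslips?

Follow the FISH recipe, add antibodies afterwards, and you lose most of your γH2AX foci. My bet is that the acid pulls histones out. So fix in cold methanol, finish both primary and secondary antibodies, and only then bring in the acid. That staining survives without a crosslinker. Counts mostly hold, although damaged cells show less contrast and less γH2AX–53BP1 overlap. Labs get different results here, so test your antibody in both orders against methanol alone. For our fragile site, the antibodies go on first.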